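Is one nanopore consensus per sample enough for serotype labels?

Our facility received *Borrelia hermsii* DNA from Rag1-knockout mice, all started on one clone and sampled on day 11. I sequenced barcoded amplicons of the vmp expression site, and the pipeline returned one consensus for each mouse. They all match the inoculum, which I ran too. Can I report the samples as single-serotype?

Not yet, because a consensus conceals minorities. Rag1 knockouts lack antibodies, as SCID mice do, but vmp gene conversion continues regardless. This late, expect the founder plus switched variants. Assign individual reads to vmp alleles, including reads your pipeline discarded, and compare the proportions with your inoculum control. Treat them as approximate because PCR can skew them. If the submitters need one serotype, suggest earlier sampling. Day 3 is only a candidate borrowed from immunocompetent mice, so they should confirm it with a short time course.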